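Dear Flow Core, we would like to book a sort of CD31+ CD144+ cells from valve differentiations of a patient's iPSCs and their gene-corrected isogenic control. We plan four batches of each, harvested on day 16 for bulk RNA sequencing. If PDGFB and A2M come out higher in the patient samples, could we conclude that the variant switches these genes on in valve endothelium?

Thanks for the details. Most people would first ask about genetic background, but your isogenic control takes care of that. We would ask instead about letting one labelling rule stand for one cell type in a culture that can make several. Whatever else satisfies the rule contributes to the result under the wrong name. In worms, a promoter used to restrict gene silencing to neurons can become active in the ageing gut, so a supposedly neuronal effect may be intestinal.

Your gate admits vascular as well as endocardial cells, even with a valve protocol, and both of your genes are vascular-enriched. If the patient line simply makes more vascular cells, both will rise without any change inside a valve cell. You could conclude only that the pooled endothelium differs.

We suggest adding LEPR and CLDN5. We would gate live CD144+ singlets, set boundaries with fluorescence-minus-one controls, and collect LEPR+ CLDN5− endocardial cells separately from CLDN5+ vascular cells, recording their proportions in every batch. Please supply antibodies to extracellular epitopes and some vascular control cells, since many CLDN5 antibodies cannot stain living cells. Don't order NPR3 in place of LEPR, because it would keep chamber endocardium and lose your valve cells. The sort has had little testing across lines, so book a pilot for both, then compare their LEPR+ CLDN5− fractions, describing them as endocardial-enriched.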